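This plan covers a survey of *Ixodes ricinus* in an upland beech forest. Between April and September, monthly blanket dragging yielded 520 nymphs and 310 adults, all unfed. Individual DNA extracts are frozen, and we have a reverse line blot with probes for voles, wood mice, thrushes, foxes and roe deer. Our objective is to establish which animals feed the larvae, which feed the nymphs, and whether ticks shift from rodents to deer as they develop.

**Interpretation.** An adult's result will not be read as its latest meal. Remnants of the larval meal can persist in midgut cells through two molts and may be detected about as often as the nymphal meal. Since assays often miss meals, even a lone signal may be larval. Calling it nymphal would exaggerate the role of larval hosts in feeding nymphs and could hide the shift we seek.

**Procedure.**

1. We will assay each extract in triplicate with negative controls, because an aliquot can miss scarce template.
2. Larval hosts will be estimated from questing nymphs, which have fed once.
3. Adult detections will be recorded as "larval or nymphal meal, stage unresolved," regardless of signal intensity or expected preference. Identifying nymphal hosts will require nymphs collected from animals.
4. Two hosts in an adult will both count if controls are clean and cross-hybridization is excluded. More than two per adult, or more than one per nymph, will be investigated for contamination or interrupted feeding.
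5. Within each stage, we will divide each host's detections by all host detections, counting each host once per tick, to give shares of detected meals. We will not adjust for blood DNA content, which does not reliably predict detection.
6. We will compare detection rates and shares by month. Detection fades after molting at rates that can differ by host, so seasonal shifts need not mean changed feeding.

**Testing the shift.** A host's nymphal share is approximately (A − fL)/(1 − f), where A is its share in adults, L its share in questing nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. We will vary f widely, exclude values giving negative shares, and claim a shift only if it holds throughout.

**Limits.** The laboratory evidence is sparse and mixed, and it supplies no field value for f. We will check persistence by testing adults reared on different blood at each stage, at several times after molting.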